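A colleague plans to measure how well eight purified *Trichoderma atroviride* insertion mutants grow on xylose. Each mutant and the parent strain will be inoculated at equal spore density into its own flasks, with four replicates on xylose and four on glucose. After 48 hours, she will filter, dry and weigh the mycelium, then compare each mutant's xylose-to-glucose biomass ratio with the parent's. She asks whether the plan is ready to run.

The poor replication seen with liquid-grown *T. atroviride* concerns barcode fitness scores from mixed pools. When mutants grow together and their shares are compared with the starting pool, replicate correlation is about 0.1 for liquid mycelium and about 0.6 for new conidia from agar. For that kind of screen, I would ask for a pilot of both formats, judged on test-versus-control scores.

Here, every flask contains one strain and the measurement is its dry weight. No mutant's share of a mixture is being estimated, so that concern does not apply. Moving to plates and collecting spores would also bring sporulation into a question about biomass.

The usual controls are already present. The parent provides the baseline, glucose accounts for generally poor growth, and replicate flasks show the ordinary variation between cultures. She should dry the samples to constant weight, subtract the filter weights and report each ratio relative to the parent with its uncertainty. The experiment should go ahead in liquid as written.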